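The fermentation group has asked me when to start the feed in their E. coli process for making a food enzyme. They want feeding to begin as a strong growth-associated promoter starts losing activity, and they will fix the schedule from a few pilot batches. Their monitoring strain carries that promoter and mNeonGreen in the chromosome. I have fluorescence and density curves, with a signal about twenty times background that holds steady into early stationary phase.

I cannot take a feed time from these curves. Stable mNeonGreen outlasts the transcription that made it, so I would recommend feeding too late. First I need a reporter that fades and is still bright enough to measure.

1. I will add the ssrA tag ASV. This choice matters most. The intermediate AAV tag is tempting for sharper timing, but its published behavior is largely that of plasmid GFP. At single copy, AAV or the faster LVA can leave no detectable signal, probably because the protein is degraded before maturing. mNeonGreen is so susceptible that ASV should give roughly an hour's half-life while sparing over half the signal. Any faster tag gets tested beside ASV.

2. I will check the host's genotype, since production strains often carry protease mutations and this tag needs ClpXP.

3. I will compare the new strain and the untagged reporter at the same locus with nonfluorescent cells. Twenty times background leaves limited room. If only the tagged strain is dark, I will suspect too much degradation and raise expression.

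4. Provided the host is sensitive, I will treat samples with chloramphenicol and spectinomycin and read them every ten minutes for three hours. For each strain I will calculate (fluorescence minus background) divided by optical density. The half-life is the time at which the tagged-to-untagged ratio has halved.

5. I will run that assay in both exponential and early stationary phase. My expectations rest on narrow Salmonella evidence, other labs report mixed outcomes, and I cannot assume the same turnover during long starvation.

6. I will confirm that the signal follows a known shutoff, checked by transcript measurements.

Then I can rerun the pilot batches and locate the decline. Fluorescence will still trail transcription, so I will allow for the measured decay and for growth dilution, and give the group a feed window to test.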